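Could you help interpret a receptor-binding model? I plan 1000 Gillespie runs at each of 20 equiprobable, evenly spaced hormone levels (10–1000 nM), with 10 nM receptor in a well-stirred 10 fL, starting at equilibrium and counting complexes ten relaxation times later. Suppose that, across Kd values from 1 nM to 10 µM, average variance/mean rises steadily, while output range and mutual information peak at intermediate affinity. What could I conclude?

The signal starts as about 60 to 6000 hormone molecules meeting 60 receptors. Each molecule is either free or bound, so binding depletes the free pool. At 10 nM total hormone and a Kd of 1 nM, occupancy is about 73%, against 91% with a fixed reservoir. This affects the lowest doses but preserves the intermediate optimum.

The count then samples equilibrium, with memory of the starting state essentially erased after ten relaxation times. It is approximately binomial, so variance/mean is close to one minus occupancy and naturally rises as binding weakens. Tight binding loses dose differences to saturation, while weak binding leaves nearly all the hormone uncounted. With depletion, the mean spans roughly 16 complexes at a Kd of 1 nM, 50 at 100 nM and 5 at 10 µM.

Finally, counts become histograms, where finite sampling misses rare values and inflates information. With 61 possible outputs, 20 inputs and 20,000 samples, that bias is roughly 0.04 bits or less, against differences of order one bit. Each mean is uncertain by about 0.1 complex and each variance by typically 5%, far too little to create these trends.

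The pattern is therefore a real property of the model. Intermediate affinity transmits the most information because it best separates responses relative to their spread, and minimising variance/mean does not maximise information, since a saturated receptor is quiet but unresponsive. The optimum's position applies to this receptor number, this linearly spaced input distribution and a single equilibrium reading.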